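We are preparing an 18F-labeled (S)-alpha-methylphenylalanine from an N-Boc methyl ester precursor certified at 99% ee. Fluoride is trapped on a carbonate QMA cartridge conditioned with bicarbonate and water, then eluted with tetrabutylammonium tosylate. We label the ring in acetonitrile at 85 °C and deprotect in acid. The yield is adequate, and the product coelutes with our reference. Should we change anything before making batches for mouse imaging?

Look first at what is attached to the alpha carbon, because that decides whether base threatens your configuration. Racemization during heated labeling arises when the stereocenter bears a proton that base can remove to form a planar enolate. For such compounds, even tosylate releases enough base from a carbonate cartridge to matter, bicarbonate conditioning makes the eluate more basic, and an N-Boc methyl ester is best replaced by an N-trityl tert-butyl ester.

Your compound has a methyl group in place of that proton. Its stereocenter cannot enolize, and neither ring labeling nor deprotection breaks a bond to it. The product should therefore keep the enantiomeric excess of the precursor.

Keep your precursor, conditioning, and eluent as they are. Run the usual consecutive batches to establish reproducibility, purify by semipreparative HPLC, and formulate for injection. Apply your normal release tests for identity, radiochemical purity, molar activity, residual solvents, and pH, and file the precursor certificate with the batch records. If those batches pass, go ahead with the imaging.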